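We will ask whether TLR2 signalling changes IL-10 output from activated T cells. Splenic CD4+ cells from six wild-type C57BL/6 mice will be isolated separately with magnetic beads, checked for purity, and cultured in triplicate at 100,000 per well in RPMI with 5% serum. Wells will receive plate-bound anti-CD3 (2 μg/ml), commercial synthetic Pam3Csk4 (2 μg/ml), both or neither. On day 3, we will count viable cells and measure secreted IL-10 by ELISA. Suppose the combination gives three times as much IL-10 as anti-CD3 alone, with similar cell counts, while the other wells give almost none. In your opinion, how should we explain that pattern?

If the obvious interpretation proved wrong despite clean controls, the likeliest culprit would be the bead isolation, which leaves a few monocytes, dendritic cells and B cells that respond strongly to Pam3Csk4. The nearly blank Pam3Csk4-only wells show that these cells do not make appreciable IL-10 from the ligand alone. Those wells cannot reveal cooperation, however, in which stimulated accessory cells supply cytokines or costimulation to activated T cells, or make IL-10 after receiving T-cell help.

At a typical purity of roughly 95%, each well would contain about 5,000 other cells, only some of them effective accessory cells. They could contribute, but to overturn the interpretation they would have to account for most of an increment twice the size of the anti-CD3 response. Activated mouse CD4+ cells themselves express TLR2, and its MyD88 signal costimulates T-cell receptor responses, particularly when anti-CD28 is absent, as here. With good measured purity, direct action is the more economical explanation.

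A second possibility is that the wells simply contain more producers. Similar viable counts make a threefold difference in overall growth or survival implausible. Expansion of a small memory or regulatory subset could escape those counts, but that would specify how IL-10 output rose without making the rise false. Bacterial contaminants in the ligand are a negligible worry, since it is synthetic.

The pattern is therefore best explained by TLR2/TLR1 costimulation. T-cell receptor activation is required for appreciable IL-10 secretion, and Pam3Csk4, insufficient alone, amplifies it about threefold without a matching increase in cell number. This conclusion applies to the CD4+ population, since ELISA cannot distinguish more secreting cells from more secretion per cell. A firm claim that the receptor acts on the T cells themselves would require highly purified sorted cells, ideally compared with TLR2-deficient ones, but the straightforward interpretation stands.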